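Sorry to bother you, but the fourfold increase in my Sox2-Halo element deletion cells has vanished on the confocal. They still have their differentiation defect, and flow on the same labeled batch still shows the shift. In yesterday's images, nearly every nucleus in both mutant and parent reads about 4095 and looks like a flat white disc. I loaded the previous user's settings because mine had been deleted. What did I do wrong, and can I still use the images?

Your images are almost certainly saturated. The 12-bit scale stops at 4095, so the borrowed settings pushed both lines to the ceiling and hid the difference that flow still sees. Clipped intensities can't be recovered, so use these images only for counting nuclei.

For the repeat:

- Set up on the mutant, your brightest sample, with the range indicator on.
- Lower laser power and gain until the brightest nuclear pixels read about 3000, keeping background just above zero.
- Image mutant, parent and unlabeled cells with identical settings, then compare background-subtracted nuclear means.

If yesterday's samples were fixed, you can reimage them, choosing fresh fields to avoid bleached areas. Keep a good raw file on your own drive, since most confocal software can reload settings from it. An old image may restore your deleted settings too.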